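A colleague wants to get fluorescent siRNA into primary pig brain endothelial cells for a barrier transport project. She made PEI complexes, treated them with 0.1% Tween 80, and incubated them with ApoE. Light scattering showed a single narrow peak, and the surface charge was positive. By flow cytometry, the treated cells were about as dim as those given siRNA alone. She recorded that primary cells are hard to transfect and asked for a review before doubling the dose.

Remake the complexes without Tween 80 before blaming the cells. This surfactant, polysorbate 80, helps attach ApoE to solid nanoparticles, but it can eliminate uptake of complexes held together by charge. A narrow peak and positive charge in buffer cannot exclude that failure, and protein binding may even improve. Reducing the surfactant is unreliable because lower concentrations can destabilize PEI complexes.

She should combine PEI and siRNA at N/P 7 in 10 mM HEPES, pH 7.2, wait 30 minutes, and add ApoE to 12.5 µg/mL for an hour at room temperature. Alongside these, she should run uncoated complexes, Tween-only complexes and free siRNA at matched volumes. After 24 hours in serum-free medium, if her cells tolerate it, she can quench external fluorescence with trypan blue and repeat the cytometry.

This advice rests on glioma cells, so the Tween-only wells will show whether it holds in pig endothelium. Direct coating will probably put PEI only slightly above its uncoated level. A hydrophobic polymer is the better prospect for a substantial ApoE benefit.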